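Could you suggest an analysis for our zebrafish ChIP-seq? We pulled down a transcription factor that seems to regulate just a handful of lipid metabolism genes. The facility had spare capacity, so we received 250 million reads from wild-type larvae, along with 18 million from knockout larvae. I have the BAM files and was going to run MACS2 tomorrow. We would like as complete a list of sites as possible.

Start by cutting your ChIP down to several random subsets near the knockout's depth. MACS2's own scaling is no substitute, and at your fourteenfold imbalance, using everything could cost about half your peaks.

Before duplicate removal, run `samtools view -b -s 1.08 chip.bam` to get 20 million reads. Make five such files, changing the seed before the decimal point. Call each against the knockout at q = 0.05, and do likewise for the whole library. This advice rests on one factor and an early MACS2, so that comparison is your check. If the whole library gives fewer peaks, work from the subsets.

Next, find out whether the threshold is hiding anything. Estimate fragment length L by strand cross-correlation and rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`. Most candidates will be noise, so put every pair of lists through irreproducible discovery rate (IDR) analysis and retain those consistently passing 0.01. If these disagree with your default subset calls, try other depths until the list settles.

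Finally, validate by ChIP-qPCR in fresh wild-type and knockout larvae, since subsets inherit their library's artifacts.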